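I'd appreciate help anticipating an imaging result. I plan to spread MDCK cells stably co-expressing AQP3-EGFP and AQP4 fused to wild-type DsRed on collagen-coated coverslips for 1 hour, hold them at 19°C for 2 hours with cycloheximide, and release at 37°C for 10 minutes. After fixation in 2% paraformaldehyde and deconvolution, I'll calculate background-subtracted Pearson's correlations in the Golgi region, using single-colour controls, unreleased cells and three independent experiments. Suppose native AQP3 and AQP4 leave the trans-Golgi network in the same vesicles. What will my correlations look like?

Shared vesicles give a high correlation only if both tags reveal the same cohort of protein. EGFP matures within roughly an hour, whereas wild-type DsRed needs on the order of ten hours or more. The cargo trapped at 19°C was mostly made shortly before cycloheximide addition, and cooling slows maturation further. Golgi AQP3 will therefore be visible while most accompanying AQP4 is not yet red. Red signal will come mainly from older protein at the surface or in endosomes and lysosomes.

This error does not cancel against unreleased cells, because they also lack red cargo in the Golgi, and ten minutes of warming cannot supply it. Immature DsRed also emits some green, which single-colour controls may reveal but cannot restore to the red channel.

Altered sorting is a further concern, since obligately tetrameric DsRed can crosslink AQP4 tetramers into aggregates. That could worsen the separation, but slow maturation alone is sufficient.

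The correlations will most likely be low both before and after release, with green carriers lacking red, falsely suggesting separate sorting. Replace DsRed with a fast-maturing monomer such as mScarlet-I, or immunostain total AQP4. Include a tag swap and one aquaporin expressed in both colours to establish the correlation that true co-transport gives.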